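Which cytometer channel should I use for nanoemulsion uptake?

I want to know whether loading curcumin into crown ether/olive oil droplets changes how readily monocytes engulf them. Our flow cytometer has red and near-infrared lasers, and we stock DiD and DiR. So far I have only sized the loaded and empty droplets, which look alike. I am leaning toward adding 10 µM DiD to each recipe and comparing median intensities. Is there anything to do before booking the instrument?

Best answer: Try DiR first, and measure the emulsions before they meet any cells. With DiD, expect the curcumin droplets to be dimmer, so monocytes that engulf equal amounts could give different medians.

Curcumin absorbs more than 200 nm below DiD's excitation, but that gap excludes only direct absorption and resonance energy transfer. Both molecules crowd into a thin oily layer, where other interactions are possible. DiR, although just two carbons longer, is essentially unaffected. The mechanism is unknown and the evidence is limited, so check your own material.

For each dye, prepare loaded and empty emulsions with identical oil, cosolvent and processing. Resuspend them and read triplicates on a fluorometer at fixed gain, neat and in twofold water dilutions to 1:16. Use 644/665 nm for DiD and 750/780 nm for DiR. At every dilution, calculate R = (loaded − blank)/(empty − blank).

Accept a dye if R equals 1 within the scatter between independent batches. Otherwise, calibrate each formulation separately. Bear in mind that matching in water does not guarantee matching inside monocytes.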